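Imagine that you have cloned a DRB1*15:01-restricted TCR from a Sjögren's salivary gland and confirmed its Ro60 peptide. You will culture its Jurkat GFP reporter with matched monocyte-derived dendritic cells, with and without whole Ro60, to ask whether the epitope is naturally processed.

**Why might requiring a rise mislead you?**
A Ro60 reporter can fire strongly on unloaded dendritic cells, masking the response to loading.

**Would anti-HLA-DR blockade prove that those cells present their own Ro60?**
No. They might, but another HLA-DR ligand would be blocked too.

**What should you do?**
Run monocytes or blood mononuclear cells alongside, each with and without Ro60 immune complexes. If the dendritic cell baseline is high and blockable, keep the TCR and judge processing by a blockable rise over controls on presenters that stay quiet until loaded.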